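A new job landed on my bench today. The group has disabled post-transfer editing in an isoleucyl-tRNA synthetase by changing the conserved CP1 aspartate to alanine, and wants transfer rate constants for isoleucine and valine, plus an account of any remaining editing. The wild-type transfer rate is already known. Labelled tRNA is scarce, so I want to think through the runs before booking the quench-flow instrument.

My biggest decision is the time window. Copying the wild-type schedule is tempting because the editing site is remote and the *E. coli* mutant transfers normally. In other orthologues, however, this substitution can cut steady-state charging to a third or a quarter, and it can slow transfer too. I could spend all my tRNA on curves that never level off.

1. I will assume one third of the wild-type transfer rate for a eukaryote-like bacterial enzyme, or unchanged to fivefold slower for any other. Slow steady-state charging would only be a warning, because product release can limit it.
2. I will preform the enzyme-bound adenylate, mix it with limiting labelled tRNA, and quench at three and about forty wild-type half-lives, where t½ = 0.693/k.
3. After subtracting background, I will divide the early product by the late product to get f. Unchanged transfer gives about 0.88, and threefold slowing gives 0.5.
4. Using the early time t, I will estimate k = −ln(1 − f)/t, then sample at 0.25, 0.5, 1, 2 and 4 mutant half-lives.
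5. I will fit y = y₀ + A(1 − exp(−kt)), confirm the plateau, and double the enzyme. An unchanged k excludes rate-limiting binding.

Both amino acids must be measured in the mutant, or I could mistake the mutation's effect for discrimination against valine.

For the remaining editing, low AMP formation alone might just reflect slow turnover. I will measure AMP and aminoacyl-tRNA formation in parallel steady-state reactions. A rate ratio near one means no detectable pre-transfer editing. Otherwise, its rate is k(AMP) − k(aa-tRNA), and omitting tRNA tests whether it needs tRNA.

Slower transfer is established for only one orthologue, and the mechanism is unknown. My pilot therefore overrules the threefold guess, which I will never use to correct a measured rate.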